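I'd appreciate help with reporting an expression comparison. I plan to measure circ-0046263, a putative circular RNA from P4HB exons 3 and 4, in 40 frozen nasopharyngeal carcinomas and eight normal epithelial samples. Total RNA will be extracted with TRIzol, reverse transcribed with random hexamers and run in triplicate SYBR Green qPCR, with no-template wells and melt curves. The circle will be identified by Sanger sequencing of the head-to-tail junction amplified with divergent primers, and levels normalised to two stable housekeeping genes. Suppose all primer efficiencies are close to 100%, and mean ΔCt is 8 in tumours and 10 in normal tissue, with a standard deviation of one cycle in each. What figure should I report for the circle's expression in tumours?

A circular RNA in frozen tissue has no free ends for exonucleases to attack, and TRIzol inactivates nucleases as the tissue is disrupted. It enters the aqueous phase, is precipitated, and binds random hexamers without needing a poly(A) tail. Reverse transcriptase may travel around it more than once, but this should happen similarly in both groups and cancel in the ratio.

The primers could also encounter the same junction in rearranged DNA or trans-spliced linear RNA, which sequencing would not distinguish. To explain the difference, however, these would have to supply about three quarters of the typical tumour signal. Most DNA is left behind during extraction, a recurrent duplication of these exons is improbable, and trans-splicing is generally rare. Back-splicing is much the likeliest source, although RNase R resistance would support circularity more directly.

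The ΔΔCt is 8 − 10 = −2, so circ-0046263 should be reported as about fourfold as abundant in tumours as in normal epithelium, measured by junction-specific RT-qPCR. The standard error is √(1/40 + 1/8), or 0.39 cycles, giving a 95% confidence interval of roughly 2.3-fold to 6.9-fold.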